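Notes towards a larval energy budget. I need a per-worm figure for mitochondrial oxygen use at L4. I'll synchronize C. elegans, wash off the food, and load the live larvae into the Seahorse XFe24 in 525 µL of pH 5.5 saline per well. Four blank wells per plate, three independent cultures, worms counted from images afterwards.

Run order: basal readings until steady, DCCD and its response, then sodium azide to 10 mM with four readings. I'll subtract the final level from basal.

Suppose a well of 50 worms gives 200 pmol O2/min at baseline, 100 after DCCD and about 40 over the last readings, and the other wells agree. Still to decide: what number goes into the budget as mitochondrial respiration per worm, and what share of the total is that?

Your subtraction depends on azide reaching the mitochondria through the cuticle, since any uninhibited respiration would be counted as non-mitochondrial. Azide enters mainly as neutral hydrazoic acid, whose pKa is about 4.7. At pH 5.5, roughly 14% is in that form, or about 1.4 mM, and the more alkaline cytoplasm traps it as the anion. That should put internal azide well above what cytochrome oxidase inhibition needs, within minutes. Even if a quarter of the remaining 40 pmol/min were mitochondrial, your estimate would rise only from 3.2 to 3.4 per worm. Use the last readings once they have levelled off.

The DCCD value could tempt you into a smaller figure, but it answers a different question. Its drop of 100 pmol/min estimates ATP-linked respiration, while the further 60 represents proton leak plus any ATP synthesis that DCCD missed. Both consume fuel and belong in the mitochondrial total.

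Enter (200 − 40)/50 = 3.2 pmol O2/min per worm, which is 80% of the total of 4.0. The remaining 0.8 per worm is azide-insensitive consumption, conventionally treated as non-mitochondrial. Label the figure as applying to L4 larvae off food in pH 5.5 saline at your assay temperature.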